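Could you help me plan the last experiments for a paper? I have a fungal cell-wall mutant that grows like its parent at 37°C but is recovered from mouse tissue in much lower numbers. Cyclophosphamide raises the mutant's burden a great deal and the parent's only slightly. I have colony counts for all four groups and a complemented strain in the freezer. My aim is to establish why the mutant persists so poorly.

Counts like these arise when a drug relieves something that restrains the mutant, and that could be immunity or body heat. Mice approach 38°C nightly, where a mutant that tolerates 37°C may fail, and cyclophosphamide can cool them by roughly a degree.

Measure the mutant-to-parent growth rate ratio at 36, 37, 38 and 39°C, including your complemented strain as a control. Log day and night core temperatures with and without drug. If the ratio is worse at untreated temperatures, repeat with treated mice warmed to match controls. Thermal rescue is thinly documented, but rescue that vanishes with warming would support it.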